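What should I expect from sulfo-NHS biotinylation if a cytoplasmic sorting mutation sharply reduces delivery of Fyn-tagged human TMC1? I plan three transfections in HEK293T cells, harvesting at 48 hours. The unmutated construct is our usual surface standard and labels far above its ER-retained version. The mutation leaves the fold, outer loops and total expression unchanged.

Best answer: Because this assay detects protein through a few reactive sites, it is fair to ask whether a weak band could mean that the sites are blocked. That requires the outer lysines to be unavailable from the start, or to become so in the mutant. The former is probably why mouse TMC1 labels poorly despite reaching the surface, and has to be assessed by membrane colocalisation and fractionation.

Your exact parent construct labels well, however, and your mutation leaves its outer face alone. Expect a clearly weaker pulldown band with a similar input band, and read that as reduced surface abundance. Run parent and mutant side by side with your normal loading and leakage controls, keep exposures in the linear range, and compare captured-to-input ratios across the three transfections.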